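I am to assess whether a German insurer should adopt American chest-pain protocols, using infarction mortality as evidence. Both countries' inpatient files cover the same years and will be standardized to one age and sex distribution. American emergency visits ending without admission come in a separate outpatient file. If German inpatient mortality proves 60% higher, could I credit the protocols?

Older German patients are the obvious worry, but standardization handles age. What bothers me is that one sample is split before I measure it. If the part set aside is rich in the target, what stays behind understates it. Rinsing salt from a soil's mineral fraction takes carbon away too, probably by dispersing and dissolving it, and so distorts comparisons between soils.

My washings are the American emergency deaths. Germany normally bills such deaths as inpatient stays, so it is penalized for fuller recording, and I would be crediting protocols with an effect of billing.

I will count American deaths without admission that list infarction first, E, and replace inpatient deaths over cases, D/N, with (D + E)/(N + E). I expect the excess to shrink to roughly 40%. I will report both ratios without attributing the remainder to protocols, since severity, coding and length of stay may also differ.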